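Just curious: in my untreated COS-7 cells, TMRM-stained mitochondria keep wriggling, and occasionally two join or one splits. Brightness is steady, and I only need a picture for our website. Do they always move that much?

Yes, that's normal. Mitochondria constantly travel along microtubules, fuse and divide, and COS-7 cells are so flat that it's particularly easy to see. With steady brightness, there's nothing to worry about.

For a sharp picture, choose a well-spread cell, focus on its thin edge and keep the exposure around 100 to 200 ms or less. Take a few single frames and pick the best, since movement can smear a stack or an average. A frame every two seconds for a minute or two, with the light low, would also make a lovely website movie.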